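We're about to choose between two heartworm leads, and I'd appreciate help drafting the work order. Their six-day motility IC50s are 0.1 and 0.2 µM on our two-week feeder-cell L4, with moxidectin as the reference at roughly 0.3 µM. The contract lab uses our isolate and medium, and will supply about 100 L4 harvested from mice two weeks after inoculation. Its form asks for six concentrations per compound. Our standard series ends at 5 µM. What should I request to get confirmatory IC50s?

Your numbers come from larvae grown on feeder cells, whereas the contractor's will have grown in mice. Matching age, isolate and medium does not make them equivalent. Feeder cells sustain movement without normal development, and the resulting larvae can be much easier to immobilise. With a 5 µM ceiling, even moxidectin will probably look inert, because its IC50 can rise by two orders of magnitude or so. Put these instructions in the order.

1. Take each lead to 1,000 times its cultured IC50. Request 0.1, 1, 10, 30, 60 and 100 µM for the first, and 0.2, 2, 20, 60, 120 and 200 µM for the second. Request 0.3, 3, 10, 30, 60 and 100 µM for moxidectin.
2. Have the upper doses examined for precipitate in complete medium before any mice are harvested. Lower the ceiling wherever solubility requires it, and list doses as nominal.
3. Allocate five larvae per concentration. The remaining ten serve as vehicle controls at the highest solvent percentage used.
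4. Send age-matched cultured larvae for simultaneous testing over your standard series. Ask for lengths and moulting status from both sources to document how their development differs.
5. Obtain raw day-six counts and a fit of percentage immotile = bottom + (top − bottom) × C/(IC50 + C), with C denoting concentration.
6. Accept a numerical IC50 only when there are responses above and below 50%. Curves lacking a top plateau should be flagged as approximate, and compounds that never reach 50% should be reported as having an IC50 above the highest usable dose.

Hold off choosing until these results arrive. Little comparative evidence exists, and your leads may shift by different amounts, so you cannot borrow a multiplier from moxidectin. Bear in mind, too, that a compound with a high paralysis IC50 may still protect animals.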